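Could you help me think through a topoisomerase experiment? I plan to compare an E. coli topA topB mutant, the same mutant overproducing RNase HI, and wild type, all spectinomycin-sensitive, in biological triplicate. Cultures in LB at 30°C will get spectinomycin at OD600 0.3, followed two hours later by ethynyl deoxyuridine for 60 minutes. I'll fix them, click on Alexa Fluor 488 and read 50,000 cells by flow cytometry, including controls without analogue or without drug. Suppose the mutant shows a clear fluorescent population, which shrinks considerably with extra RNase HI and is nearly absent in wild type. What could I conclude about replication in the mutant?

Let's start with what makes a cell fluoresce. The click reaction detects ethynyl deoxyuridine incorporated into DNA, so we are measuring synthesis between two and three hours after protein synthesis was blocked. New initiation at oriC needs fresh protein, whereas replication primed by R-loops can continue without it. The no-analogue control covers autofluorescence and dye sticking, including in large mutant cells, and the no-drug control shows whether each strain can take up and incorporate label.

Could we just be seeing leftover oriC replication? A round takes roughly an hour at 30°C, so two hours should clear ordinary forks, and the nearly dark wild type shows that the block and run-out work. The mutant could have slower or stalled forks, but to explain the result they would need to keep a substantial population labelling into the third hour, and also be removed by RNase HI. Some stragglers are possible, but they are a less likely main source than continuing initiation from R-loops, which are expected to accumulate without these topoisomerases.

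What about repair synthesis? Short patches incorporate little label compared with a fork copying hundreds of kilobases, so they are unlikely to give a clear bright population. Extensive synthesis restarted from breaks could contribute, but the portion suppressed by RNase HI would still depend on RNA-DNA hybrids. If there were no hybrid-dependent synthesis at all, we would expect either a dark mutant or a signal indifferent to extra RNase HI, and we see neither.

Provided the overproducer labels normally without drug, we can conclude that the topA topB mutant sustains DNA replication without new protein synthesis, and that much of it depends on R-loops. That is good evidence for constitutive stable DNA replication. It does not locate the initiation sites or tell us what share of replication in untreated cells starts this way.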